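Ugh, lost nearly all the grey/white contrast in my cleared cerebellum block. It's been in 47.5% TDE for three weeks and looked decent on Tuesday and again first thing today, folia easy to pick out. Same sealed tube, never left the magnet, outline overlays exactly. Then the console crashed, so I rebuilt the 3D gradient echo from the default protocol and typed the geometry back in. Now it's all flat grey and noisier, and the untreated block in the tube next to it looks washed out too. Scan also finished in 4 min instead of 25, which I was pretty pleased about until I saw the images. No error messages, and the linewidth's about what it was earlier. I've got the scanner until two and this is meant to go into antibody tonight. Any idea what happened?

My best bet is that the default protocol changed your contrast weighting and the tissue is fine. The untreated block washed out too, and clearing wouldn't suddenly alter two separately sealed samples. The unchanged linewidth also argues against a lost shim.

Going from 25 minutes to 4 most likely means a much shorter TR, fewer averages or both. Fewer averages would add noise, about 2.5 times as much if they explain the whole difference, but wouldn't change the underlying grey/white ratio. For that, suspect TE, TR and flip angle. Defaults often use a very short TE, which removes most T2* contrast.

Open this morning's good scan and compare its parameters with the new one, using the DICOM header or the method and acqp files on a Bruker. Check TR, TE, flip angle, averages, bandwidth, matrix, acceleration, spoiling and any magnetisation transfer or inversion pulse. Better still, duplicate the old scan directly, and confirm that the predicted time returns to 25 minutes.

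Before running it, redo the frequency, transmit power and receiver gain adjustments, since the crash may have reset them. If matching parameters still give flat images, a wrong transmit calibration is the next suspect. If they're mainly noisy, check coil selection, tuning and matching. Use the untreated block as your reference throughout.

If today's files are gone, use Tuesday's. Failing that, run a quick 2D multi-echo gradient echo with TR around 100 ms, a 20 to 30 degree flip angle and echoes from about 4 to 30 ms. Take the TE that shows the folia best into the 3D scan, lowering the flip angle if you shorten TR.

Start the full scan by one so there's room for a repeat, and save it as a named protocol. Check the images before you move the tubes, then go ahead with the antibody tonight, allowing time to wash the TDE out first.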